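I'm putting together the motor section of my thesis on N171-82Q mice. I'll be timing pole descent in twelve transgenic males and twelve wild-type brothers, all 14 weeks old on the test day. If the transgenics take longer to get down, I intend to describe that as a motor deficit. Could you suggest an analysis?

Your intended reading is sound. This line can descend faster than controls despite impairment at 6 and 10 weeks, which is when time alone misleads. Yours are 14-week-old males, in which the usual slowing holds. Results do vary across labs, so confirm the direction on your pole as part of the ordinary analysis. Train both groups alike, time them blind to genotype, note any slides or falls, and compare each animal's average with a two-sided test. If the transgenics take longer, write it up as a motor deficit.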